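Dear colleague,

Milling a drug with cyclodextrin is supposed to package it for easier dissolving. A fragile drug can partly disappear instead, probably through hot, shearing impacts. Melting behaviour, diffraction and infrared spectra may still all look right, since a depleted powder resembles a packaged one in each.

Eye specialists have a related trouble. Their usual tomography scanner sees only one polarization of light, so healthy collagen that alters polarization can mimic a detachment, slice after slice. In both trades, people can pile up checks without ever adding one that could disagree.

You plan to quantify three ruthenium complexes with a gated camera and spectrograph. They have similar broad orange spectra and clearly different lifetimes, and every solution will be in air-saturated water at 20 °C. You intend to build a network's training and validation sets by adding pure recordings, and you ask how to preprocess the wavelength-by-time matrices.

Both sets pass through one idealization, so validation will be blind wherever training is. Adding recordings is your single polarization: it hides whatever real mixing changes. With organic dyes, scaling whole matrices can produce large biases that synthetic validation misses, probably because the network trusts fragile spectral differences. I suspect your complexes could also be misapportioned, though I can't say in whose favour.

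I would give every channel's decay the same height. Divide each reference by its concentration at matched exposure, form your sums, and mask the dim spectral wings. Only then divide each decay by its peak, and treat real samples the same way. As this is borrowed from limited work on dyes, prepare several known mixtures, run both scalings, and keep the one that recovers even the minor complexes.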